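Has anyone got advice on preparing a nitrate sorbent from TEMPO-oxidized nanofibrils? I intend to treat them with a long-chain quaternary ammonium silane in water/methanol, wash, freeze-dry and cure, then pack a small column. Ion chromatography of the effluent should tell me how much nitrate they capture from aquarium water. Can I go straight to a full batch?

First make small batches at pH 4 and pH 8, premixing the silane for 2 h and reacting for 24 h. On at least one cellulose nanofibril, washed with water before curing, the usual pH 4 leaves essentially no octadecyl ammonium silane, while pH 8 gives positive fibrils that retain it. Whether your oxidized fibrils follow suit is an open question.

Wash both finished products with water and ethanol. Look for a positive zeta potential and infrared bands near 2850 and 1467 cm⁻¹, using untreated fibrils as the baseline. Stay at pH 4 if it meets both criteria. If not, scale up pH 8 once it does.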